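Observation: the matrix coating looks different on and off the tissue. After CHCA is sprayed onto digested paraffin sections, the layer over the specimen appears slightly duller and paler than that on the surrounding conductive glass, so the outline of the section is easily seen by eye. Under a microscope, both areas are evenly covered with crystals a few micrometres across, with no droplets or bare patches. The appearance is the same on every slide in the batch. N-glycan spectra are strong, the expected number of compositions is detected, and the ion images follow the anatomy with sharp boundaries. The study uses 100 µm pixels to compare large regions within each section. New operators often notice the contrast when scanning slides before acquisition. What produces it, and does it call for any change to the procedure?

The contrast is normal and calls for no change to the procedure. It arises because the same matrix is drying on two different surfaces. Conductive glass is smooth, reflective and nonabsorbent, whereas tissue is rough and porous and takes up some of the spray solvent. Wetting, drying and crystal nucleation therefore differ slightly, and the tissue and its coating scatter light more diffusely, which makes the section look duller and paler.

The checks that matter are all satisfactory. Coverage is even, the crystals are far smaller than the 100 µm pixels, and strong spectra with sharp anatomical boundaries show that extraction is good and that glycans have not spread appreciably. Because the comparisons are between regions within each section, a difference between tissue and glass does not affect them. Adding matrix to even out the appearance would gain nothing and could reduce signal or blur the images.

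A coating deserves investigation only if it departs from this usual appearance:

- Droplet marks, coarse crystals or blurred ion images suggest that the spray was too wet, so check the flow rate, gas pressure and nozzle temperature.
- Stripes or bare patches suggest interrupted delivery, so check for air bubbles or a partly blocked nozzle.
- Glassy or poorly crystallised areas on the tissue, together with weak spectra, suggest residual salt or buffer, so review the rinses.
- Waxy patches with little signal suggest incomplete dewaxing, so replace the xylene.

For new operators, it is worth adding a slide scan and a micrograph from this batch to the protocol as examples of a good coating, with a note that the section should remain visible. The outline is also useful for drawing acquisition regions and checking registration. Including a small area of adjacent glass in each run gives a convenient check on background peaks. These slides can be acquired as usual.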